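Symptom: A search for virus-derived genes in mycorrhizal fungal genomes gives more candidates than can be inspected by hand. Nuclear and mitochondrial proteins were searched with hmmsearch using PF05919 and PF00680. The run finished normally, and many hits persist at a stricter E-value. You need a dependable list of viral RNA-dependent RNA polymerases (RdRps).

Likely cause: The alignments behind both profiles have included reverse transcriptase (RT) relatives, such as group II intron proteins. The profiles consequently recognize RTs, and stricter cutoffs are unreliable.

Fix: Infer a phylogeny of each source alignment and label its clades using proteins of known function. Where both types occur, run hmmbuild separately on the RdRp and RT groups. Rescore all hits, subtract the RT bit score from the RdRp bit score, and keep clearly positive differences.

Check: How often the strongest hits are RTs is not established, so count them in your own output.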